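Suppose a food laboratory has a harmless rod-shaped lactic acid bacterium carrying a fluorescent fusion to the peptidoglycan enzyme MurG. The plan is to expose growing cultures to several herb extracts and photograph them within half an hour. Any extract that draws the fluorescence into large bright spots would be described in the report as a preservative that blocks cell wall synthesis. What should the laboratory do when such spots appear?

Large MurG spots arise under quite different treatments. In *Bacillus subtilis*, they form with vancomycin and nisin, which bind lipid II and stall wall synthesis. They also form with valinomycin, which depolarizes cells while synthesis continues. That ionophore clusters fluid membrane domains, and MurG most likely travels with them. Expect similar ambiguity in your organism, and check for it.

1. Run those three drugs beside the extracts at doses that slow growth by 50–70% without lysis. Valinomycin needs medium with 300 mM KCl and a matching untreated control.
2. Overlay two GFP-MreB images taken 30 seconds apart, scoring only unclustered, membrane-bound signal. This is the deciding test. Confirm that movement continues in untreated cells and stops with vancomycin.
3. Test depolarization with both GFP-MinD and DiSC3(5), using 1 µM dye in 1% DMSO. MinD alone also responds to some drugs that do not depolarize.

Use finer MurG patterns as support only if the reference drugs separate in blind scoring. Report an extract as blocking wall synthesis only when it stops MreB.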